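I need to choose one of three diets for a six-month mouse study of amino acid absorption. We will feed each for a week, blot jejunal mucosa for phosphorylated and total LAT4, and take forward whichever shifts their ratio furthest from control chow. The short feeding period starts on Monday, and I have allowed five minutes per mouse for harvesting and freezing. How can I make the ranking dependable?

Allow longer for harvesting. Five minutes implies scraping, which can degrade LAT4 so badly that your ranking would reflect sample damage. Instead, wipe the opened jejunum clean, wash it three times in calcium- and magnesium-free PBS, and rotate it in 2 mM EDTA for half an hour. Shake the villi loose in fresh PBS, then pellet and rinse them before preparing membranes. Stay at 0–4°C with protease and phosphatase inhibitors. Verify intact LAT4 in a spare animal, and standardize timing because phosphorylation drift is uncertain. Then rank the diets by how far (phospho-LAT4/actin)/(total LAT4/actin) departs from chow.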